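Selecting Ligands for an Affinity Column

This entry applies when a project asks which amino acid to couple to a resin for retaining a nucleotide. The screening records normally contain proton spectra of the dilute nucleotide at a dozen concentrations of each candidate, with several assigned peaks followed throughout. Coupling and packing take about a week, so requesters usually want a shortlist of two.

Shortlist candidates by a Kd shared across protons, once separate fits show that sharing is reasonable. Relying on one peak or a simple mean can send the wrong candidate to coupling.

1. Confirm fast exchange, because this analysis fails otherwise. List all resolved, nonexchanging protons and record unmonitored regions so that blind spots are visible.

2. Fit every proton individually to reveal disagreement. Use δ = δ₀ + Δδmax·L/(Kd + L) for excess candidate L. When Kd nears the nucleotide concentration P, allow for depletion by substituting [S − √(S² − 4PL)]/(2P) for the fraction, where S = P + L + Kd.

3. Assess saturation curve by curve. Leave candidates with only straight lines unranked, as their data define just Δδmax/Kd.

4. Run several hundred refits, changing initial values and deleting a random point, to catch fragile estimates. Use bootstrapping or replicates for intervals, because the refit spread is too narrow.

5. Decide whether to pool, taking most care here. Plot log Kd against the largest observed shift change. When protons agree, or the outliers are small or almost linear, fit a single Kd and record the per-proton spread. This lets reliable curves carry the result.

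6. Keep separate apparent values when large, saturating shifts conflict, since pooling would conceal multiple occupancy or an artifact. Warning signs are systematic shared-fit residuals and intervals for log Kd differences that exclude zero. Check reference drift, pH and metals, which can imitate binding.

7. Rank around 10,000 bootstrap draws and tally the positions to show how secure the top two are.

8. Exclude each proton in turn and rank again. If the shortlist changes, tell the requester that it is probe-dependent and which proton decides it.

9. Confirm the finalists by another binding technique before coupling, because pooling lacks validation for amino acid–nucleotide pairs.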